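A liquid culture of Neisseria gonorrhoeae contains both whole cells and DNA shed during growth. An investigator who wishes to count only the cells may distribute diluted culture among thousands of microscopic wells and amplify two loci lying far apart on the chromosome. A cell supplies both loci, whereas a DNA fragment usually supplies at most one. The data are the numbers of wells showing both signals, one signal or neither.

The count is valid only if cells reach their wells unbroken. Gonococci lyse under alkaline conditions, including those of PCR reagents, and the customary step of combining sample with master mix can therefore convert cells into free DNA. Haste reduces the contact time without removing the cause. The proper order is cells, reagents, oil, which postpones such lysis until each cell is enclosed.

The chip must accept successive additions without displacing its contents. Suction-loaded dead-end wells are suitable, while open chips that fill in one pass may not be. Partly fill the wells with culture diluted in fresh, PCR-compatible growth medium to about 0.1 cells per well. Introduce concentrated mix to a final strength of 1x, seal promptly, and heat at 95°C for 10 minutes before cycling.

If qA and qB are the proportions of wells lacking each signal and q0 the proportion lacking both, N wells contain N × ln[q0/(qA × qB)] cells. Dividing by the suspension volume they received and multiplying by the dilution gives the concentration. The margin over very rapid premixing has not been established, but can be assessed by comparing both procedures with plate counts.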